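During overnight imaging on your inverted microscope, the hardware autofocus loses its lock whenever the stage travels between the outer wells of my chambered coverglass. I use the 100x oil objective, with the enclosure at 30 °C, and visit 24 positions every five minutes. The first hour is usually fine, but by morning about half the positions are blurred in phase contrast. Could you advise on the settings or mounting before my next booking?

Most likely the oil film is thinning or picking up bubbles during long moves, which disrupts the autofocus reflection. Clean the objective and coverglass, spread fresh oil under the whole route, and cut stage speed to about a quarter. Use adjacent central wells, visited in a loop.

Tilt or creep can also push distant wells beyond the capture range. Clamp the chamber flat, check that the objective clears the holder, and allow an hour at 30 °C before saving each position's height and offset.

Beforehand, run twenty cycles without pauses. Worsening failures suggest oil, whereas immediate failures at the same wells suggest mounting. If the lock still drops, add intermediate positions and a software autofocus step, or use a 40x air objective if its resolution is sufficient.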